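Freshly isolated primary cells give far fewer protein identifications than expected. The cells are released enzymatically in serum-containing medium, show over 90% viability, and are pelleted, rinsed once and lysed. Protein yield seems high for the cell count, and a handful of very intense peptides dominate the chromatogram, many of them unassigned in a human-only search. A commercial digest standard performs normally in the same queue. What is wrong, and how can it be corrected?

The likeliest cause is serum carryover. One rinse leaves enough bovine albumin and other serum proteins to inflate the protein assay, so much of the injected digest isn't cellular. Their peptides crowd out weaker signals and go largely unassigned in a human-only search. The normal standard argues against an instrument fault.

To confirm this, search the existing files against human plus bovine sequences and common contaminants, including the dissociation enzymes. Dominant bovine albumin, fetuin-A and transferrin would settle it. If collagenase or another enzyme dominates instead, the remedy is much the same. The new search will explain the peaks, but won't recover peptides that were never sampled.

For the next preparation, wash the cells three times in about 10 mL of cold, protein-free PBS, spinning at 300 g for five minutes and removing the supernatant thoroughly. Transfer to a fresh tube for the last wash, because serum proteins cling to plastic, and avoid BSA in any buffer. Recount before lysis, since washing loses cells. Protein yield should fall while identifications rise.

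If contamination persists, dissociate in serum-free medium or spin the cells through a density cushion. For irreplaceable lysates, high-pH peptide fractionation can recover some depth.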